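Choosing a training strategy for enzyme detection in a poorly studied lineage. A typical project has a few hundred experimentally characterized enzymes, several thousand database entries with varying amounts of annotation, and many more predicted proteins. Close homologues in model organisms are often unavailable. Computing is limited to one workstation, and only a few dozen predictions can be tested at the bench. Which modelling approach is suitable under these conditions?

Frozen protein language model embeddings with regularized logistic regression are the best starting point, since they need few labels and can work without close homologues. Mean-pooled ESM-2 650M embeddings are manageable on one workstation.

- Train on diverse Swiss-Prot proteins plus the lineage's own, giving experimental labels more weight than inferred ones.
- Use proteins with known noncatalytic functions and no catalytic evidence as negatives, since even well-annotated entries without EC numbers can be enzymes. If such negatives are scarce, positive-unlabelled learning is the better choice.
- Validate on held-out lineage clusters at about 30% identity, with Pfam searches as the baseline.

Profile HMMs are preferable for a few known families, while Foldseek helps when only structural similarity remains. Fine-tuning rarely repays the effort with so few labels.

Spend most bench tests on high-scoring candidates from different clusters, favouring those with a plausible substrate and an available assay.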